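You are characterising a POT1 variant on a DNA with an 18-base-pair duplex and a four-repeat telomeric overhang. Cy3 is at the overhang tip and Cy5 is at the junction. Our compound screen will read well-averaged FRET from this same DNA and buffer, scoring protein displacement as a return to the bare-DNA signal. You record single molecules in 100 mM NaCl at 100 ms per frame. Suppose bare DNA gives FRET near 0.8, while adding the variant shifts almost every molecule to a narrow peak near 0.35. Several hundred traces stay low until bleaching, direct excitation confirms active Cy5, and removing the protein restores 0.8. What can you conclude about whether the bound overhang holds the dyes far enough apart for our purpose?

You have a shift from about 0.8 to 0.35 in almost every molecule, so the first thing to ask is whether the low value could be false. A dead acceptor would mimic separation, but direct excitation shows that Cy5 is active. Damaged or cleaved DNA would not return to 0.8 when the protein is removed. A sizeable unbound population would dilute the shift, but should have appeared among several hundred traces.

The 100 ms frame deserves more thought. With much faster frames, that narrow peak might split into an extended state and brief compact visits, so you cannot claim a rigid overhang. With much slower frames, it would stay at 0.35, since the traces remain low until bleaching. Your plate reader sits at that slow end, averaging over time and molecules. Any hidden excursions are already included in the value you measured, and resolving them would not change the screen.

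Protein near Cy3 could also brighten it or restrict its rotation, making 0.35 a poor ruler. That matters for quoting nanometres, but the effect should leave with the protein and so still report displacement. Likewise, a different salt concentration or potassium could change quadruplex folding and both signals, but you are keeping the same DNA and buffer.

Protein concentration has more bearing on the screen. Too little leaves mostly bare DNA and a small window. Far too much adds no further FRET change, while spare protein soaks up inhibitor and refills vacated sites. Nearly complete binding suggests you are at or near that plateau, which is ideal for defining the bound signal but may be more than you want for finding weak hits.

I would conclude that the bound overhang keeps the dyes far enough apart, on average, for your purpose, and go ahead with this construct. When setting up the plates, run one protein titration against bare-DNA wells and choose a concentration giving roughly 80 percent of the full shift. I am confident that you have a large, reversible contrast, although the plate ratios may differ numerically from the microscope values.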